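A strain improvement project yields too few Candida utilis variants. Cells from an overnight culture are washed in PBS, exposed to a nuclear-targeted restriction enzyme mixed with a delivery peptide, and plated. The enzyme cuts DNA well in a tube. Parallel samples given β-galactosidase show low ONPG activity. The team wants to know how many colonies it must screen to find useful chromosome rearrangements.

**Likely cause.** Weak reporter activity suggests poor delivery, so a screen sized from this batch could be needlessly large. Suspect the PBS first and culture age second. Wall digestion is unlikely to help, because the peptide reagent Xfect loads intact cells about as effectively as spheroplasts, which are harder to recover on plates.

**Remedy.** Restart the culture in YPD and collect it before OD600 reaches 1. Suspend undigested cells at about 4 × 10⁷/mL in salt-free 10 mM MES, pH 6.0. Let the cargo bind Xfect for 30 minutes at room temperature, titrating the restriction enzyme around 50 µg. Expose cells for an hour, wash in PBS, and rest them in YPD for 30 minutes at 30°C before plating.

**Before scaling up.** Check that trypsin-resistant reporter activity exceeds a control lacking peptide. A severalfold reporter gain need not bring the same gain in rearrangements, since cargo may remain in endosomes. Confirm rearrangements at the enzyme's recognition sites in a pilot batch, and use their frequency to size the screen.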